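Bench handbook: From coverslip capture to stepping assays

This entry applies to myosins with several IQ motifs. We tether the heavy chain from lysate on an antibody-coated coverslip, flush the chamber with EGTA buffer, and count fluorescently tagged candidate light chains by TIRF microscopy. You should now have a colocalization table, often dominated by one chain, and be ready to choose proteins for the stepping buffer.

1. Compare chambers flushed with 1 mM calcium and 1 mM EGTA, including IQ-free controls. Flushing favors slowly dissociating chains and can erase calmodulin's signal in EGTA, even where it normally fills most sites without calcium.
2. Always measure calcium-free movement across 0–10 µM calmodulin, because rescue points to emptied sites.
3. Titrate the dominant chain with and without calmodulin, because an excess may compete and reduce speed.
4. If both effects appear, only coexpress the dominant chain, and put saturating calmodulin in the buffer. Omit calcium, which can impair movement.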